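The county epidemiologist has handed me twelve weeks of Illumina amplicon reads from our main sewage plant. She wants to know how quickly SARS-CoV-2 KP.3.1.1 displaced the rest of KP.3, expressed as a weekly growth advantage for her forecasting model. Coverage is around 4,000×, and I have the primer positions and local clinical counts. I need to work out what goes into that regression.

A slope taken straight from Freyja's standard output could misstate the advantage. Each lineage gets one barcode, but circulating genomes carry extra mutations, sometimes a neighbor's, so abundance leaks between relatives. As those genomes turn over, the leak changes and bends my curve. Neither 4,000× coverage nor tight bootstraps would warn me.

So I need haplotype proportions first. I'll give WEPP the reads, primers, reference and full mutation-annotated tree covering these weeks. It places reads on the tree, selects candidate genomes and fits their proportions to the allele frequencies. Only afterward will I sum them into KP.3.1.1 with its aliased descendants, and the remainder of KP.3.

Then I'll regress ln(child/remainder) on week, using weeks when both are detected. The weekly advantage is exp(slope) − 1. If indistinguishable haplotypes straddle the groups, I must pool them and tell her those samples cannot support a slope. Before sending anything, I'll check recovery from simulated mixtures of real genomes and compare with the clinical curve, allowing about a week's lag.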